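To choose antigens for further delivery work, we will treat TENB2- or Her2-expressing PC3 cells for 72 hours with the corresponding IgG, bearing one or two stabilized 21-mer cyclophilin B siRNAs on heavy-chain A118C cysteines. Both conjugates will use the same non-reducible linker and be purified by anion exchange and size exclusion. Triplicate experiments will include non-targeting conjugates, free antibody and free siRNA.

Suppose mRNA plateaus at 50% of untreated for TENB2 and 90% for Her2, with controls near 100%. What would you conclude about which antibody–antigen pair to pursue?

The comparison is well matched, with the same parental cell line, siRNA, linker and attachment site. Purification limits interference from unconjugated antibody and free RNA. With non-targeting conjugates, free antibody and free siRNA all near 100%, the TENB2 knockdown can reasonably be attributed to targeted delivery of the siRNA.

One might wonder whether the bulky, anionic RNA weakens binding and makes Her2 look unfairly poor. Position 118 lies at the start of the CH1 domain, away from the antigen-binding loops, and both antibodies carry the same cargo there, so a severe loss confined to one is unlikely. More importantly, a moderate fall in affinity would mainly raise the concentration needed to occupy the antigen. You are comparing plateaus, where more conjugate gives no more silencing, so such a shift would not explain 50% knockdown against 10%.

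The gap more plausibly reflects how much siRNA each pair brings into the cell and releases to the cytosol, which depends on antigen abundance, internalization and trafficking. The experiment does not separate these contributions, but it need not do so to rank the pairs in these cells. A 10% reduction is close to ordinary qPCR variation, whereas a reproducible 50% reduction is real, if partial, activity.

Pursue the TENB2 antibody–antigen pair, and direct further delivery work at deepening its knockdown.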